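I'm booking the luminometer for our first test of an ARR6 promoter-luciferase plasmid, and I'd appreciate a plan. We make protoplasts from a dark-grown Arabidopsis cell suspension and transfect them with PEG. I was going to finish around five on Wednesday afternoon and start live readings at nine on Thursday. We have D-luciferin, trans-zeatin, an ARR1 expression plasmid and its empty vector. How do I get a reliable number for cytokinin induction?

Move the transfection to the morning, so that luciferin goes in 6 hours later and hormone an hour after that. Your 16-hour gap would give more light but could cost you most of the measurable induction. The cells would still turn on their own target genes. However, the plasmid runs without hormone, and the stockpiled luciferase probably swamps what is newly made. Fold induction equals 1 + S/B, where S is the hormone-driven signal and B is background, so it shrinks as B builds. Scaling to baseline does not reverse this.

Prepare reporter plus empty vector and reporter plus ARR1, with equal total DNA, since additional plasmid depresses output. ARR1, a type-B response regulator, is your positive control. Such regulators can boost hormone-specific activity roughly 5- to 30-fold, sometimes with higher background.

1. Finish washing at 10:00 and leave the protoplasts near 25°C.
2. At 16:00, split each transfection between mock and hormone, allowing four or more wells apiece. Bring D-luciferin to 200 µM.
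3. Start reading immediately, at 5-minute intervals for one hour.
4. At 17:00, add trans-zeatin to 1 µM, or matching solvent, and restart straight away.
5. Let the instrument run for up to 10 hours. A quick response should crest around 18:00 to 19:00.
6. Confirm that paired wells matched before dosing, and calculate the area under each curve (AUC) from 17:00 onward. Give AUC(treated)/AUC(mock) as fold induction and AUC(treated) − AUC(mock) as hormone-specific activity.

The schedule rests on evidence from just one suspension culture, so on your first run compare 4, 6 and 8 hours of recovery with overnight. Judge by the treated-to-mock gap relative to well-to-well scatter. Weak responders may need 8 hours. Should you get plenty of light with little induction, cut the recovery time first, and use qPCR of an endogenous target to see whether the cells perceived the hormone.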